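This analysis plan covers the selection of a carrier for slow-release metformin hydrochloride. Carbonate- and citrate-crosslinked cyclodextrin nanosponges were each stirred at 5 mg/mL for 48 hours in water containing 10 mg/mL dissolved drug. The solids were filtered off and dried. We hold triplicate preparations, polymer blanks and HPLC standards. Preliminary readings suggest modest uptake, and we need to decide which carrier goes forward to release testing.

Attributing the modest uptake to a lack of dissolved drug would send this project into needless reloading from ethanol. That explanation applies to poorly water-soluble compounds, which remain mostly as crystals outside the network. For those, a concentrated ethanol soak followed by filtration can raise loading considerably, if the polymer tolerates it. Here the entire 10 mg/mL was in solution, and metformin hydrochloride is much more soluble in water than in ethanol. The particles themselves were also collected, so none were thrown away as sediment.

The aqueous batches will be analysed as prepared. We will extract weighed portions until a further extraction yields no drug, check recovery with spiked polymer blanks, and quantify by HPLC. Carrier mass will be taken as dry product mass minus drug mass. Loading will be reported as 100 × drug mass / carrier mass, with the mean and standard deviation for each polymer.

The carrier with higher loading will advance, or both if the difference lies within batch variation. Release testing will include a physical mixture of equal composition, since extraction also counts surface drug.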